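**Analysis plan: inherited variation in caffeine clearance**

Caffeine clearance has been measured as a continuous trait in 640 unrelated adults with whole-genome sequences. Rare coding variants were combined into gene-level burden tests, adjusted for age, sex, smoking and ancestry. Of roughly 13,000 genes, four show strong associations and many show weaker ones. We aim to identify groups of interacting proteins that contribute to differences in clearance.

**Rationale.** We will use HotNet2, for which the most consequential choice is which genes receive heat. Diffusion rarely recovers unheated genes, and false findings are mainly well-ranked null genes included in the input. An FDR cutoff of 0.05 would sacrifice sensitivity and could leave too few genes for the program to run. A list of 50 or 100 could make the majority of reported genes spurious. Local FDR inflection points will not be used because they give unstable selections.

**Procedure.**

1. We will order all m p-values from smallest to largest and calculate q(i) as the minimum of m × p(j)/j over all j ≥ i.
2. We will retain genes that are in the interaction network and have q < 0.5.
3. If fewer than 20 are retained, we will substitute the 20 network genes with the lowest p-values, whatever their significance. We anticipate needing this step, and it will not be grounds for stopping.
4. Retained genes will be assigned heat equal to −log p. All others will be assigned zero.
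5. Results will be presented for all four values of the edge threshold δ, as no accepted rule selects one. Genes that recur will be marked.
6. Each member's association evidence will be examined, because subnetwork significance does not establish that every member contributes. Strong genes without connections will be listed separately.

**Limitations and checks.** Support for this rule comes from simulated exomes with closely connected causal genes, and 20 is a practical minimum with no proof of optimality. To gauge chance findings in our design, we will permute covariate-adjusted clearance values and repeat testing, gene selection and diffusion. A highly polygenic architecture may require a longer list, and we expect little benefit if the contributing genes are unconnected.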